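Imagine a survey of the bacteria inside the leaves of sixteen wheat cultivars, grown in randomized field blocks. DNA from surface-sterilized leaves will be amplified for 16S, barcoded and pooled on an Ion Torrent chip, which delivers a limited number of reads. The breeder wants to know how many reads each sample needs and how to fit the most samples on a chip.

The primers copy both bacterial and plant organelle rRNA genes. If a library holds B bacterial and H host amplicons, its bacterial fraction is f = B/(B + H). Taking N reads yields about Nf bacterial ones. Reaching the depth D at which rarefaction curves flatten therefore requires N ≥ D/f, using the lowest f. Deleting host reads afterwards adds nothing to Nf, so savings must come from shrinking H.

Chloroplast-discriminating V5–V7 primers with size selection leave f near one in some plants and below 0.1 in others. Measure it by sequencing roughly three extracts and a blank.

If H remains large, supply the first PCR with host-matched blocking oligos against the organelles detected, made unextendable by 3′ C3 spacers. For wheat leaves, one mitochondrial blocker is enough. If a fraction s of host product survives and B is unchanged, the new share is B/(B + sH).

Blockers may also skew B modestly, and s differs from lab to lab. Compare paired blocked and unblocked libraries at equal bacterial depth. If f improves and taxa are retained, load the chip according to the new D/f.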